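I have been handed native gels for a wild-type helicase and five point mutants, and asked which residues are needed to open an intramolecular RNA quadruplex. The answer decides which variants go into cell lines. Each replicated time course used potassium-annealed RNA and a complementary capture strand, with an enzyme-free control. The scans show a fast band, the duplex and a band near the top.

Most people would rank the variants by duplex yield. But that upper band could be intermolecular quadruplex, which might supply all the duplex, so I could end up ranking the wrong activity. I will assign bands using RNA alone, a duplex marker and lithium-annealed RNA. Then I will divide the intramolecular band by all RNA in its lane to get m, and compare variants on 1 − m(t)/m(0) against the enzyme-free control. If m stays flat even with wild type, these gels cannot identify the residues we want.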